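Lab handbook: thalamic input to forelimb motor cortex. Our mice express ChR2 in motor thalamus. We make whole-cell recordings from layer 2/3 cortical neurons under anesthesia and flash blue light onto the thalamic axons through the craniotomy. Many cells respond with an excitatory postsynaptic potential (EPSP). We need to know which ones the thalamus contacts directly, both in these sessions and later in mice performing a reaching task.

1. Record EPSP onsets using 2 ms pulses, singly and in trains, at about 20 mW over a 400 µm spot. Dimmer light can delay direct responses.
2. Apply 1 mM tetrodotoxin (TTX) to the surface. Micromolar slice doses might leave deep relay neurons firing. The minimum effective dose is unknown.
3. Leave out the 4-aminopyridine (4-AP) used in slices. Strongly lit terminals in vivo still release transmitter in TTX, so this convulsant is unnecessary.
4. Once injected current evokes no spikes, showing that TTX has arrived, repeat the flashes. Surviving EPSPs are direct. Lost EPSPs mean no detectable direct input, although weak connections could be missed.
5. In some cells, block the remainder with topical 20 mM NBQX and 30 mM AP5 to confirm that it is synaptic. Check sections for ChR2-expressing cortical somata, which could mimic thalamic input.
6. From roughly 15 cells, choose the pre-drug latency that best separates the groups, typically near 5 ms. Under identical light, this classifies cells during reaching without drugs. If the groups overlap substantially, keep using TTX.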